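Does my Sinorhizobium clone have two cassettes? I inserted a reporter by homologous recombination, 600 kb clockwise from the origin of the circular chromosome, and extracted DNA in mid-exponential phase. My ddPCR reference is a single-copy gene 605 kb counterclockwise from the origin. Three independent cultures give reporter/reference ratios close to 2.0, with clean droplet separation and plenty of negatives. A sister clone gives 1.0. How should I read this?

Best answer: Read it as two copies.

Growing cells can give misleading ratios when the target and reference lie at different distances from the origin. The nearer locus is copied first and is therefore more abundant, even in very slow growers. For one insertion, the expected ratio is 2^[(C/τ)(x_reference − x_insert)], where C is replication time, τ is doubling time, and x is fractional distance from origin to terminus.

Your loci are 600 and 605 kb from the origin. Although they sit on opposite arms, the two forks reach them at about the same time. The exponent is essentially zero, so one copy should read 1, as your sister clone does. You need neither a new reference nor a correction.

Carry on with the usual follow-up. Test the high clone for vector backbone, since a single crossover can retain the plasmid, and use long-range PCR or sequencing to locate the second cassette. If you simply need a single-copy strain, confirm the sister clone's locus by PCR and use that.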